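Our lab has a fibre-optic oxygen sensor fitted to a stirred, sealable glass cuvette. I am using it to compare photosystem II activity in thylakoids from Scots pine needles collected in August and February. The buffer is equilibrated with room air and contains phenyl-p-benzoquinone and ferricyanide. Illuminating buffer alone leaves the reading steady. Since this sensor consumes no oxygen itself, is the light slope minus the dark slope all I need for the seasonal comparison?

Best answer: No, because the sample has its own oxygen sink. Pine thylakoids reduce oxygen under illumination, even when supplied with artificial acceptors, and cold-acclimated ones do it faster. An optical probe records production minus consumption just as a Clark electrode does. Your subtraction misses this light-dependent term, so February could appear inactive or even negative.

Starve the sink before you measure. Pass nitrogen through the buffer and acceptors in the closed cuvette until the sensor shows zero. Introduce the thylakoids in the dark with the gas still flowing, and wait for zero a second time, since the addition carries oxygen in. Then withdraw the needle, close the port without leaving a bubble and start a 60-second illumination straight away.

Use the same routine for both months. Normalise the early linear slope to chlorophyll after correcting for drift, and give the minute's yield alongside it. Call both net values, as accumulating oxygen can revive the uptake.

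The timing may differ in your cuvette, so check that the probe responds quickly enough and compare purged with aerated portions of one preparation.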